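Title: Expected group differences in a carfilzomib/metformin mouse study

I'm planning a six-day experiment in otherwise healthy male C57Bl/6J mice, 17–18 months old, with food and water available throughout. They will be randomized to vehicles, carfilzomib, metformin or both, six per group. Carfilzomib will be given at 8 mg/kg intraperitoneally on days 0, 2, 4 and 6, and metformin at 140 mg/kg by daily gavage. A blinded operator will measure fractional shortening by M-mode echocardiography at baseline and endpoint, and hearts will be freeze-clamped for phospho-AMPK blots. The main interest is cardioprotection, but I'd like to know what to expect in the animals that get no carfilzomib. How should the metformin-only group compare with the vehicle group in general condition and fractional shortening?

The detail to check is 140 mg/kg of a glucose-lowering drug in old mice, since hypoglycemia could affect both their condition and cardiac AMPK. However, metformin mainly restrains hepatic glucose output and does not force insulin secretion, so it rarely lowers normal glucose much. Your dose is also ordinary for mice, scaling by surface area to roughly 700–800 mg daily in an adult human. Hypoglycemia would take something extra, such as prolonged fasting or drug accumulation from renal failure, and these animals are healthy and freely fed.

The metformin-only group should therefore look much like the vehicle group, with normal activity and grooming, similar glucose, and at most a slight dip in food intake or weight. Fractional shortening should stay near baseline in both, with any difference within measurement scatter at six per group. Cardiac phospho-AMPK may rise modestly, but that should not appreciably change contraction in an uninjured heart over six days. Any protection would show up when you compare carfilzomib plus metformin with carfilzomib alone.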